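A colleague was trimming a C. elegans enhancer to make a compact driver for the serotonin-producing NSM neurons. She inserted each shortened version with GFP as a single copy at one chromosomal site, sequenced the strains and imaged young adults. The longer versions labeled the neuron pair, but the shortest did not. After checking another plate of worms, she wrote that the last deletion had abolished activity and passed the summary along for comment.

Co-stain the dark strain for serotonin and GFP, beside an expressing strain, before keeping that conclusion. The neurons themselves could be absent or differently specified in these animals. Matched insertions, sequencing and extra plates all leave that possibility open.

Look for the pair in the anterior pharyngeal bulb, since serotonin also marks other neurons. If they stain normally without GFP, report no detectable activity in young adults. If they lack both signals while other neurons stain, label the deletion inconclusive and examine an independent insertion. That outcome would not prove that the neurons died.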